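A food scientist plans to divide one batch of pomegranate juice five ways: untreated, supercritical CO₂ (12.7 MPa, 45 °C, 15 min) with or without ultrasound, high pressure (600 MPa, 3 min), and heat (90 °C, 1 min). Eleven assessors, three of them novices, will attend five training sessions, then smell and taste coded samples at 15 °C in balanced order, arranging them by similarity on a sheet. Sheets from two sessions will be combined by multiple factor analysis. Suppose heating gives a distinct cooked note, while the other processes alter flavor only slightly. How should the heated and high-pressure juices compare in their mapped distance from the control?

The cooked note has to pass from the juice to the assessor, then onto a sheet, and finally into the consensus map. Because all five samples come from one batch, differences at the start belong to processing. Some of the responsible volatiles could escape during pouring and waiting, and serving at 15 °C lowers their headspace concentration somewhat. However, the juice warms in the mouth and releases aroma retronasally, so ordinary handling is unlikely to erase a distinct note. Carbon dioxide can strip aroma or leave a tingle, but those treatments are stipulated to change flavor only slightly.

The next transfer, from perception to position, is where judging noise enters. Assessors tend to use the available space, and may spread four similar juices almost arbitrarily. To reverse the comparison, though, many would have to overlook the cooked note or agree in placing the high-pressure juice farther from the control. Arranging by similarity requires little expertise, eight of the eleven are not novices, and all have five training sessions. Balanced order also spreads the effects of accumulating sourness and astringency across treatments. Noise could readily shuffle the similar juices, but is unlikely to rival the one clear difference.

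Multiple factor analysis then weights the sheets comparably and extracts their shared structure. A repeatedly isolated heated sample should define the first dimension, while idiosyncratic placements fall mostly into later ones. What is left behind is absolute scale, so twice the mapped distance does not mean twice the flavor change, and gaps along the second dimension may be largely noise.

The heated juice should therefore lie clearly farther from the control than the high-pressure juice does, chiefly along the first dimension. The high-pressure juice should fall in a loose group with the control and the two carbon dioxide treatments, with little weight given to the ordering inside that group.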